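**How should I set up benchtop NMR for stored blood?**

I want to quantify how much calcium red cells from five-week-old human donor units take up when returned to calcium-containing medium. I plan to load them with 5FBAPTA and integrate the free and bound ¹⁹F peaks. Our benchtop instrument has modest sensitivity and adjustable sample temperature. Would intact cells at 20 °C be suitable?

**Best answer:** Use 37 °C. Calcium entry produces a broad peak near 7.3 ppm, possibly hemoglobin-bound complex, that you won't see at 20 °C. It represents roughly a third of a warm lysate's calcium-dependent signal.

Wash in calcium-free saline, then freeze-thaw for about twice the signal-to-noise. From fully relaxed spectra, integrate 0 ppm (F), 5.9 ppm (B) and the hump (P) without flattening it. Total chelator × (B + P)/(F + B + P) is a reasonable calcium estimate, whether or not it beats two peaks for accuracy. Use it for every unit and control.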